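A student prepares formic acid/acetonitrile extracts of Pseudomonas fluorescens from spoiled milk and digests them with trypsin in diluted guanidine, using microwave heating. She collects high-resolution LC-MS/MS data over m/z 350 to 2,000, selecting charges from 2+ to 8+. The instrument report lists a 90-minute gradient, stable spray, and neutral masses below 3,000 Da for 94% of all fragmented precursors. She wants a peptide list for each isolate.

**Question 1. When does a preparation of this kind need an unusually high missed-cleavage limit?**

It needs one when digestion leaves much of the protein as long, partially cleaved peptides. This can happen after a short, heated trypsin treatment in guanidine. A search allowing two missed cleavages never considers sequences with three or more uncut sites, and it can lose half or more of the identifiable peptides. The warning is a large share of fragmented precursors above 3,000 Da. In that situation, one starts at five missed cleavages and compares limits to find where identifications level off.

**Question 2. Do this student's data call for that treatment?**

They do not, because 94% of her fragmented precursors lie below 3,000 Da, as expected of a thorough digest. That figure describes neutral mass, M = z × (m/z − 1.0073), so highly charged peptides are not being mistaken for small ones. It also includes unidentified precursors, so no search setting has filtered it. Her acquisition accepted high charges over a wide range, giving large peptides the opportunity to appear. There is no substantial heavy population to recover, and a higher limit would enlarge the search space for little return.

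**Question 3. How should she produce her peptide lists?**

She should run an ordinary tryptic search.

1. She loads the appropriate Pseudomonas sequences, together with common contaminants and decoys.
2. She selects trypsin with two missed cleavages and retains her normal peptide length, mass and charge limits.
3. She sets tolerances suited to the instrument, such as 10 ppm for precursors and 0.02 Da for high-resolution fragments.
4. She allows variable methionine oxidation, adding a fixed cysteine modification only if she alkylated the samples.
5. She searches every isolate with identical settings, filters to a 1% peptide false discovery rate, and exports the lists.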